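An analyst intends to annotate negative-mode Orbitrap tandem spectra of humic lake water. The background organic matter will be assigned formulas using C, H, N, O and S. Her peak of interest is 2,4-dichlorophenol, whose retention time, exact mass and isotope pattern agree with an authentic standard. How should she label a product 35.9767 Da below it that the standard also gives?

A product's mass equals its precursor's mass minus the departing atoms, so a loss must fit within the parent's formula. When an organic matter peak assigned only from CHNOS repeatedly matches P, Cl or F losses, that condition fails and its formula needs checking.

Here the standard establishes a compound with two chlorine atoms. Hydrogen at 1.0078 plus chlorine-35 at 34.9689 gives 35.9767 Da, and the precursor can supply both. Nothing is contradicted, so ordinary annotation within the known formula is right. She should label the product as HCl loss and proceed.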